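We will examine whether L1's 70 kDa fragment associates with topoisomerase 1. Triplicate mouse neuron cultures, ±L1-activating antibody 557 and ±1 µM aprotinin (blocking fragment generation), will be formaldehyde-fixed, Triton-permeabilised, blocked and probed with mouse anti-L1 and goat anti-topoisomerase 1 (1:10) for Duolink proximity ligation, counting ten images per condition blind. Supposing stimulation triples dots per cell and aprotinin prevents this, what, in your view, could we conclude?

A proximity ligation dot means that two antibody-bound epitopes lay within roughly 40 nm. Constant background from cross-reactivity cannot readily explain a threefold rise that aprotinin prevents, even with a primary antibody used at 1:10. A misleading signal would have to follow both treatments.

One candidate is antibody 557 itself, which is present only in stimulated cultures. It is a rat antibody that an anti-mouse probe might recognise, so this background would not cancel against unstimulated cells. However, the cultures given 557 plus aprotinin contain the same antibody and remain at baseline. Surface-bound 557 is also far from nuclear topoisomerase 1, and any carried inside on L1 would still be marking L1. This artefact is therefore unlikely to account for the pattern, and omitting the mouse primary from stimulated cells would check it.

The conditions also differ in how much L1 fragment reaches the nucleus. Topoisomerase 1 is abundant there, so some additional dots could reflect chance neighbours. That contribution could be appreciable, and it limits the claim to proximity, since the assay cannot distinguish binding from sharing a crowded stretch of chromatin. Pairing L1 with an unrelated, similarly abundant nuclear protein would measure the selectivity.

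Finally, anti-L1 also recognises full-length protein, and aprotinin inhibits several serine proteases. Full-length L1 is membrane-bound, however, and is a poor candidate for an aprotinin-sensitive signal with a nuclear enzyme. The fragment is the simplest explanation, particularly if the extra dots are nuclear.

The result would support the conclusion that L1 stimulation brings an L1 product, most likely the 70 kDa fragment, into close proximity with topoisomerase 1, and that this depends on aprotinin-sensitive cleavage. That is the expected pattern for an association in cells. It would not establish direct binding or a threefold change in affinity. Co-immunoprecipitation showing the 70 kDa band would confirm the fragment's identity in a complex, and purified proteins would test direct contact.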